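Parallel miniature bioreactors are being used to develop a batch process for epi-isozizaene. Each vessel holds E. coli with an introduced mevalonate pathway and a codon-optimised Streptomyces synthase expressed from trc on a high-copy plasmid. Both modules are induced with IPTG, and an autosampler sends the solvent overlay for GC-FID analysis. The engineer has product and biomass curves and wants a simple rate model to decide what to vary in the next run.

The usual approach is to vary medium and inducer, but neither independently sets how much synthase there is relative to its substrate supply.

Let F be the farnesyl diphosphate concentration, E the active synthase concentration and S(F) the supply rate. Neglecting dilution and side reactions:

dF/dt = S(F) − kcat × E × F/(Km + F)

The detector sees the last term, accumulated over time and cell volume. At steady state, the production rate is:

v = S(F) = kcat × E × F/(Km + F)

Thus v cannot exceed kcat × E, whatever the medium. Because farnesyl diphosphate inhibits mevalonate kinase, S falls as F rises. When E is small, as it can be under trc, F climbs until supply drops to match consumption. Raising E should lift the ceiling and release the feedback together.

So place the synthase under T7 on a ColE1-type plasmid in a DE3 lysogen, with the pathway under lacUV5 on p15A. Reserve vessels for a matched trc control. The mechanism is plausible but unproven, so check for your enzyme that soluble synthase rises, F falls and titre increases.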